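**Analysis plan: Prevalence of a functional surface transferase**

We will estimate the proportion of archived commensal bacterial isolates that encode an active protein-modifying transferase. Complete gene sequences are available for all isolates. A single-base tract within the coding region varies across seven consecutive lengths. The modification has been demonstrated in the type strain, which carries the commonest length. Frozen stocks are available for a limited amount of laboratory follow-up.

Seven consecutive lengths must include at least two in the type strain's frame, yet only one has demonstrated activity. The additional in-frame alleles encode proteins with residues added or removed. Because a single extra residue can inactivate a transferase, classification by frame alone could inflate prevalence by up to their combined frequency. Support for this concern is confined to one enzyme, and the mechanism is unknown, so we will presume neither activity nor inactivity.

**Classification.** Frame and function will be separate variables. We will compute d as observed length minus type strain length. Isolates with d = 0 and an otherwise identical gene will be predicted ON. Those with d not divisible by three will be predicted OFF, unless the frameshift lies late enough to spare the functional protein. All nonzero multiples of three will be coded "in frame, function unresolved", omitted from the ON count and left missing in binary analyses. Late frameshifts and other coding changes will be reviewed individually and held unresolved where doubtful.

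**Primary estimate.** Predicted prevalence will be bounded by A/N and (A + U)/N, where A is the ON count, U is the unresolved count and N includes every isolate.

**Laboratory resolution.** Follow-up will concentrate on the unresolved lengths. For each, we will revive several independent isolates and measure the modification in parallel with the type strain and a frameshifted control. Tract length will be confirmed in the material assayed. We will use denaturing immunoblots or mass spectrometry to avoid masking by neighbouring sugars. Negatives will count only when the acceptor protein is detected, since it may be switched off independently.

**Decision rule.** Consistent detection will reclassify a length as ON, and consistent absence as OFF. Discordant isolates will prompt examination of other pathway genes. We will then recalculate the bounds, applying these assignments to this gene only.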